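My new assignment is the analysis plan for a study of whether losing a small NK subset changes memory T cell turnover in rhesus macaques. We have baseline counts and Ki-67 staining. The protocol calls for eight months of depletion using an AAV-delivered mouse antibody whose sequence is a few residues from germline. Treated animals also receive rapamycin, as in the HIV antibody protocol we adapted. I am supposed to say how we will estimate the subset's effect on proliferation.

The near-germline sequence catches my eye. We inherited rapamycin from work on heavily mutated antibodies, and heavy mutation correlates with anti-drug antibodies (ADA). Mouse origin alone does not show that we need it. Rapamycin also changes T cell proliferation, so this design cannot separate the drug from the depletion.

I will propose a drug-free pilot first. Grafting could cost affinity, so we will keep the mouse variable domains and use tagged rhesus IgG1-LS, with three miR-142 target sites in the cassette. Seronegative animals with fully recognized allotypes will get 3 × 10^12 genome copies/kg of AAV9 across six muscle sites.

A modest ADA bump in the second month will not worry me unless antibody plunges and targets return. Durability in uninfected animals is unconfirmed, so we will watch all eight months and use tag staining to exclude masking. If depletion holds, I can compare Ki-67 changes against drug-free controls. I will restrict that comparison to receptor-negative T cells, because receptor-positive ones may be depleted directly.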